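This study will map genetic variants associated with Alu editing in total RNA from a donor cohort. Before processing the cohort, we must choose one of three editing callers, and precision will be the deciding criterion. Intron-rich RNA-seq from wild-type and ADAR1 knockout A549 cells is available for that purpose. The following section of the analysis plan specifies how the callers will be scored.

We will add an ADAR1/ADAR2 double knockout to define false positives. Because ADAR2 can sustain nearly half of clustered Alu editing, predominantly intronic, scoring against the single knockout would penalize sensitive callers. That genotype will quantify ADAR1 dependence only. With E = G/(A+G), sufficiently covered clusters will count as true when 1 − E(double)/E(wild type) ≥ 0.85, false when essentially unchanged, and otherwise ambiguous. As residual editing is inconsistent across reports, we will verify it locally by calling each knockout independently and comparing editing-type transitions with C-to-T and G-to-A controls.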